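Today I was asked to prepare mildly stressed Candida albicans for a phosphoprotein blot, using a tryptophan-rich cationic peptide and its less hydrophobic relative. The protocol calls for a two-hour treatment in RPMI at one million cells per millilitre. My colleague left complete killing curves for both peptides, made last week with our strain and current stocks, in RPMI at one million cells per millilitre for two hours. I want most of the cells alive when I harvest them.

Do these numbers need converting? They would if they came from low-salt buffer and I were moving to dilute overnight cultures. Then a salt-tolerant peptide might need less than its buffer killing concentration, while its relative needed far more. But these curves were made in RPMI at my density and exposure time, so whatever salt does to each peptide is already included. I will read off each concentration that leaves about 80% alive, use it unchanged, and plate an aliquot at harvest to confirm survival as usual.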